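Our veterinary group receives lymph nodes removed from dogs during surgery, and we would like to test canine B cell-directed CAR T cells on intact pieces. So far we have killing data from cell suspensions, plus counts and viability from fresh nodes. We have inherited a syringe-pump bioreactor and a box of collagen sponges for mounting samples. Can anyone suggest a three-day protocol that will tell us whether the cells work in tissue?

I would leave that box on the shelf and mount the nodes in 0.5% agarose. Perfused lymphoid tissue sheds immune cells through a sponge sandwich and loses viability, so you would be losing your targets before treatment began. A soft gel keeps more of them in place and alive.

That advice comes from limited experience with human tissue, and dogs are an extrapolation. Start by splitting an untreated node between the two mounts. Compare viability relative to fresh tissue, and calculate retention as tissue cells / (tissue cells + medium cells).

For each chamber, prepare four cubes measuring 3 mm on a side, saving similar pieces for your baseline. Surround the four with 300 µL of the agarose at 40 °C. Once it is firm, seat it between the adaptors and fill with 10 mL of medium. Have the syringe deliver and withdraw 3 mL at 1 mL/min, resting five seconds between strokes. Keep it running, as embedding does not replace perfusion.

One day later, put CFSE-labeled CAR T cells into the medium. A 1:1 dose is the total tissue cell count times the B cell fraction, both measured for that dog. If the cubes held eight million cells and a quarter were B cells, you would add two million. Dose a companion chamber with untransduced cells.

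Keep the tissue embedded throughout. Pore size suggests that nothing as large as a T cell should pass, but human CAR T cells reach embedded tissue and deplete B cells within about two days. Whether they cross the gel or find gaps is unknown.

Collect the cubes 48 hours after dosing. Use two for cytometry with B cell markers and Annexin V/DAPI, judging killing against the companion chamber. Section two to distinguish true entry from surface sticking. Expect labeled cells to be scarce even when killing is measurable.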